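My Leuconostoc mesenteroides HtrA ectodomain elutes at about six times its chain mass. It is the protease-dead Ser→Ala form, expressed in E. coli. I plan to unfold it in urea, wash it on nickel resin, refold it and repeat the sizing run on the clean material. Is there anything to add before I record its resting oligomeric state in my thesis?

Add the wild-type ectodomain, and take your answer from that. Urea can remove passengers, but your refolded protein still carries a substitution that may itself favor hexamers. That behavior has not been widely surveyed, so check directly. Restore the serine in the same construct and purify it natively, as these enzymes need not destroy themselves. Confirm full length and β-casein cleavage, then size both proteins at identical loads without substrate. Accept an intact, active monomer if you find one, because Gram-positive HtrA ectodomains need not be trimers.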